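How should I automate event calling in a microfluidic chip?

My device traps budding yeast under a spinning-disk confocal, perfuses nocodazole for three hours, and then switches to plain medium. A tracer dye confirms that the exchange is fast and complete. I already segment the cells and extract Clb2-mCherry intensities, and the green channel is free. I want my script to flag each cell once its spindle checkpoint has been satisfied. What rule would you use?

Put Mad2-GFP in the free channel and test whether it is still localized at the instant Clb2 starts declining. An mCherry rule alone detects APC/C activation, whatever its cause.

Good perfusion does not guarantee prompt attachment, which can take up to an hour. Models suggest that as unattached kinetochores dwindle, noise can trigger APC/C prematurely, so the medium switch may actually invite slippage. Be prepared for it in over half of fully degrading cells, although the rate in your chip must be measured.

Acquire about eleven GFP planes at 0.3 µm spacing from G1 onward. Have the script deconvolve them, make a maximum projection, run a Laplacian-of-Gaussian filter, and store the largest value per cell. Define T as 1.1 times the largest G1 value. Next, smooth the background-subtracted mCherry mean for mother plus bud and detect where a lasting decline begins. Return "slipped" if Mad2 exceeds T there and "satisfied" otherwise.

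Give separate flags to cells that stay arrested or lose less than half their Clb2 within 90 minutes. Finally, rerun with slightly different values of T.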